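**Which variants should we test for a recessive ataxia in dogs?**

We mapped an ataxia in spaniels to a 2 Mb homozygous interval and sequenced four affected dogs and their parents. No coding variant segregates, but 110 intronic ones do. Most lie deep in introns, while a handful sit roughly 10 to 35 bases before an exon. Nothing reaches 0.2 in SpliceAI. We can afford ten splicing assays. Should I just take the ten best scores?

The handful lying 10 to 35 bases before an exon stand out, because that stretch holds most branchpoints and the gap between them and the acceptor. Variants that disable a branchpoint can get small SpliceAI scores, or exactly zero, so neither your top ten nor a looser cutoff is safe. Select them by position.

Start with everything passing quality, frequency and inheritance filters. In humans, you would intersect with pooled experimental and predicted branchpoints 3–100 nucleotides upstream of acceptors, or use BPHunter and require at least 3 out of 10. That is a human resource, so use whatever canine maps or predictions you can obtain. Failing those, search for the branchpoint consensus 15–40 nucleotides upstream of each acceptor. This fallback is unvalidated, and the rules below are borrowed from human genetics.

Keep substitutions and deletions affecting a branchpoint or the two bases before it. Work on the transcribed strand and examine every deleted base.

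Give priority to loss of the entire motif and to changes at the branchpoint or −2. Sole branchpoints come first, followed by the two closest to the acceptor in introns with three or fewer. A full or relaxed consensus match, agreement between sources and little variation among dogs all strengthen a candidate. A pyrimidine swap at −2 weakens it a little. Conservation can help, but its absence should not count against a site.

Next, make a separate pass for new acceptor dinucleotides between the branchpoint and the normal acceptor, including feeble ones.

Guarantee both groups assay places according to segregation and neurological plausibility, and never reorder the final list by SpliceAI. Check your code by running published human examples of both kinds against the human reference.

Your assays should reveal skipped exons and long or complete intron retention. Many will be negative, and a positive does not settle causation. Insertions and distal or new branchpoints remain gaps, and you still need general predictors for pseudoexons.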